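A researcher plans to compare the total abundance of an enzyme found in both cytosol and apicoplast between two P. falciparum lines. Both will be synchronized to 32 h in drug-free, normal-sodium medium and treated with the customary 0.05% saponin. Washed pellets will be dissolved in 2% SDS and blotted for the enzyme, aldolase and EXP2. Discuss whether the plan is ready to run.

**Model answer**

Expression could vary with parasite age, but the lines are matched for stage. A subtler issue is the use of one conventional extraction strength for a new protein. If molecules differ in how much treatment they need, those that fail to move can be placed in the wrong category. Thus, when KAE609 makes parasites leaky to saponin, a dose that frees aldolase can leave another cytosolic enzyme looking organellar.

That mistake depends on selectively releasing parasite cytosol. These cultures receive no sensitizing drug, so saponin removes the red cell contents while the parasite retains both enzyme pools. SDS then dissolves them together, and no release threshold enters the measurement.

The plan is ready. The researcher should wash the pellets twice in PBS, load equal parasite equivalents, and compare normalized enzyme signals within the blot's linear range across independent cultures.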